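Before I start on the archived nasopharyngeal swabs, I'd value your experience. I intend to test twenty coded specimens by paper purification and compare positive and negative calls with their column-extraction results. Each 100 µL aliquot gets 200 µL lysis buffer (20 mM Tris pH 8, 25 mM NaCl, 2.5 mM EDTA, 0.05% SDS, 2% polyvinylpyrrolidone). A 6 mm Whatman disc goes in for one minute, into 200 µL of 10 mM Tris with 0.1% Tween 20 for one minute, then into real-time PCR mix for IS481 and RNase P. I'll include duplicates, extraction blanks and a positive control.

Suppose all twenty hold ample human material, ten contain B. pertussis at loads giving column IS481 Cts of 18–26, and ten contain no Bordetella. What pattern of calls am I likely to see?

Let's imagine we miss a pertussis specimen even though RNase P, the blanks and the positive control all look fine. The step they could overlook is bacterial recovery, since mild detergent opens human cells more readily than bacteria. But Bordetella is Gram-negative, stored specimens usually contain some released DNA, and intact cells carried into the reaction will open during the initial heating. We also have room for losses. The disc holds roughly 5 µL of lysate, and if we deliver ten to a hundred times less template than the column does, we lose about three to seven cycles. Our weakest specimen moves from Ct 26 to roughly 29–33. We would need around a thousandfold loss to make it borderline.

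Could the wash remove that much? DNA does leach from cellulose with prolonged soaking, but our wash lasts one minute, which lets small inhibitors escape while much of the long DNA stays entangled. The already low SDS is diluted well below troublesome levels, and wholesale DNA loss would show in RNase P too.

We should also consider the disc itself, because 6 mm is bulky for a PCR well and could soak up mix or obstruct the optics. That would be visible in RNase P and in a positive control run with a disc. We can avoid it by eluting into enough mix to cover the paper and removing the disc before cycling.

So we should expect the ten pertussis specimens to be IS481 positive, the ten without Bordetella to be negative, and all twenty to be RNase P positive, with clean blanks. The IS481 Cts will probably run several cycles later than the column values, roughly in the low twenties to low thirties, but the calls should agree.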